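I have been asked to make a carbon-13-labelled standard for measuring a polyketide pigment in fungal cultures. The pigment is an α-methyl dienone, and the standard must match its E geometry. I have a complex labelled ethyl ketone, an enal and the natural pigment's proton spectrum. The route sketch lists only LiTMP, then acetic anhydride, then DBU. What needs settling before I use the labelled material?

I must settle the enolization temperature, because DBU may not bring all the adducts to E. After 30 minutes with LiTMP at −78 °C, I will allow 20 minutes at −50 °C internally, then recool before adding enal. Exceeding −30 °C could put about a quarter of my product into the Z form, although that estimate is borrowed from saturated aldehydes. I will therefore rehearse cold and warm enolizations with unlabelled ketone, finish both sequences, and compare crude β-vinyl integrals, looking for E near δ 7.0.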